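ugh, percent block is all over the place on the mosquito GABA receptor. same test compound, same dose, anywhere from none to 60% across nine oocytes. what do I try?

First I'd check the GABA dose against each oocyte's sensitivity, since the EC50 varies and near-saturating GABA can hide block. Measure a maximal response, test at about that cell's EC50, and require three controls within 10% so drift doesn't fool you.

Next, suspect exposure. Make fresh dilutions in glass, match the DMSO, prime the line, preincubate for three to five minutes and pulse GABA until block plateaus.

Before recording, plot your nine results against current size and run order. Less block in big responders suggests poor clamp or expression effects, so inject less cRNA. A trend with order suggests adsorption, precipitation or carryover.

Run picrotoxin alongside. If that scatters too, look at the cells and rig. If it's tight, check your compound's solubility.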